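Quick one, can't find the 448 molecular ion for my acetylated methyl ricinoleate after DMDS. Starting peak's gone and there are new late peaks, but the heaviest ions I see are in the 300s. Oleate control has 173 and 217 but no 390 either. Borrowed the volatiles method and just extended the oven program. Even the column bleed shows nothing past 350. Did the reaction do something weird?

The reaction is probably fine. Your borrowed method almost certainly stops scanning at m/z 350, which would hide both 448 and 390 and cut off the usual bleed ions at 355 and 429. The oleate's 173 and 217 show that its adduct formed.

Set the scan to about m/z 40 to 550 and reinject the same vials, control first.

You can check today's data while that runs. Look for 217 coeluting with 171, which is the 231 fragment after losing acetic acid. More than one matching peak is reasonable, since diastereomers form.

Even with the wider scan, 448 may be weak, so look for 388 too. If you need the molecular ion itself, inject more or use SIM.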